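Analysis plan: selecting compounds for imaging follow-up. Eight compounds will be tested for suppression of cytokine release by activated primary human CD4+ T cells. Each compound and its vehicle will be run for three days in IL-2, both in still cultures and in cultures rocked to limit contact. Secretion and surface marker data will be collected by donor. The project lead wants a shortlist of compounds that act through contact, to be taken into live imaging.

The shortlist depends on whether rocking changes the cells that the compounds act on. It can reduce CD25 and ICAM-1 even with IL-2 present, so a compound acting through either protein could lose its apparent effect and be misclassified as requiring contact.

As laboratories report different outcomes, we will measure this baseline ourselves. Each donor's activated cells will be distributed into identical still and rocked plates, with the same density, volume and feeds. After verifying reduced clustering and unchanged viability, we will compare vehicle wells at 48 and 72 hours using log2(rocked / still) of each marker's intensity across live cells. The mean and spread from three initial donors will determine enrollment.

For each compound, we will calculate log2(compound / vehicle) for secretion separately in each condition, then subtract the still value from the rocked value within donors. This measures how much rocking weakens suppression.

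If both baseline markers are stable, compounds weakened by rocking will advance as candidates for a contact mechanism. If either marker shifts, those compounds will be listed as sensitive to rocking, and their follow-up will address agitation and cell state alongside contact.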